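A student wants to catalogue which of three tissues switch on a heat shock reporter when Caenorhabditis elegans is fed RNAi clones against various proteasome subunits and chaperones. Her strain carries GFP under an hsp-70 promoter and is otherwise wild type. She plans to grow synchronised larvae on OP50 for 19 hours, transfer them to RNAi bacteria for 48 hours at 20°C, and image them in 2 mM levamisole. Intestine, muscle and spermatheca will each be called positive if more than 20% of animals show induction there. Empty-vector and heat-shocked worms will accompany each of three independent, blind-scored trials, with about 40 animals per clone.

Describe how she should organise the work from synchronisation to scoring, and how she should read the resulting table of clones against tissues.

The table depends on each tissue being able to respond and be seen, so I would first consider unequal RNAi sensitivity. A resistant tissue would look negative whatever the gene did. That matters greatly for neurons in wild-type worms, but intestine, muscle and somatic gonad are accessible to feeding RNAi. Differences in knockdown may lose weak hits, but she does not need a sensitised strain.

Depleting essential genes could also arrest larvae before the spermatheca matures. Her 19 hours on OP50 largely guard against this, because early development finishes before knockdown begins and existing protein takes time to decline. Most animals should be young adults at scoring. Finally, gut granules autofluoresce, especially in sick worms, but their punctate signal is distinguishable from diffuse GFP and should rarely change a call.

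She can proceed as planned. Have her bleach gravid adults, synchronise the larvae, and give them 19 hours on OP50 at 20°C. She should wash off the OP50 thoroughly and move them to coded IPTG plates seeded with sequence-verified clones, with enough food for 48 hours. She should heat shock some empty-vector worms, for example at 33°C for an hour, and allow several hours of recovery for GFP to appear in all three tissues. Mounting small batches in levamisole and imaging promptly at fixed settings leaves too little time for handling to produce new GFP. She should score each tissue against empty vector and record underdeveloped spermathecae as unscorable.

The table should show the percentage induced in each trial beside the call, with nine or more of 40 animals counting as positive. A positive means that the knockdown activates the reporter in that tissue, and reproducible differences between clones indicate tissue-selective responses, particularly when their patterns are reciprocal. A negative means no induction above threshold under these conditions, which does not show that the gene is dispensable there.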